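How much can a comparison hide? Microscopists sometimes grade a stain by the share of its dots that land on synapses, the junctions between neurons. Dilute a good stain and that share holds roughly steady while many synapses go unseen. Dots of every kind are disappearing, possibly because of how the software processes them.

Immunologists can be fooled the other way. They put mutant and normal B cells into one mouse and see the mutants divide more. But strong competitors can hold their neighbours back, perhaps by monopolising help from T cells, so the lead overstates the mutants' improvement. In each case, the benchmark has moved.

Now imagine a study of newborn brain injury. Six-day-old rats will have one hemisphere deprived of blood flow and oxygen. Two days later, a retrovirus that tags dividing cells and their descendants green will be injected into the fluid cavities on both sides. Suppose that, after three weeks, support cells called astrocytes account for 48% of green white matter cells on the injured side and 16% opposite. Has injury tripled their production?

The benchmark this time is the whole green population. As with the dots, its size is invisible in a percentage. As with the B cells, one group can seem to surge because others have fallen behind. A collapse in other cell types could be announced as an astrocyte boom.

One might expect more green cells after injury, since the brain's stem cells survive and multiply. With this timing, there are fewer. Stem cells are rare, and the virus mainly tags their dividing offspring, the progenitors, which have probably been thinned out before it arrives.

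The researchers should therefore forecast their harvest from the cells available to infect, using a trial count two days after injection. At the end, they should count all green cells in the same white matter region on each side. A tripled share means more tagged astrocytes only if the injured total exceeds a third of the other, and even then they must consider selective survival before saying that cells changed fate.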